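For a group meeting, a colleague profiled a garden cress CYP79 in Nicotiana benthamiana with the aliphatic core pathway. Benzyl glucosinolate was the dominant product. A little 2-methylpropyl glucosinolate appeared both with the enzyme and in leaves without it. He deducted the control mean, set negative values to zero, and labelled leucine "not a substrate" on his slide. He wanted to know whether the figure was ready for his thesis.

The leucine label should read "unresolved". His enzyme is clearly active, and an active CYP79 can remove the host's 2-methylpropyl background. He may have deducted something that was no longer in those leaves, turning real product into zero.

He should repeat the infiltration with the phenylalanine-using CYP79A2 as a second control, holding downstream genes and strain doses constant. The figure should display unsubtracted amounts for all three treatments and mark the detection limits. His enzyme's share lies between max(0, M − B) and M, where M is its mean and B is the no-CYP79 mean, apart from sampling error and provided it does not boost host synthesis.

If a similarly active CYP79A2 clears the peak while his enzyme retains it, weak leucine use becomes plausible. Measuring oxime from microsomes fed only leucine would test that. Little is known about how consistently suppression occurs, so CYP79A2 cannot serve as a new zero.

He should also try the aromatic core pathway, which can yield several times more leucine-derived product. His present profile applies only to the genes he co-expressed.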